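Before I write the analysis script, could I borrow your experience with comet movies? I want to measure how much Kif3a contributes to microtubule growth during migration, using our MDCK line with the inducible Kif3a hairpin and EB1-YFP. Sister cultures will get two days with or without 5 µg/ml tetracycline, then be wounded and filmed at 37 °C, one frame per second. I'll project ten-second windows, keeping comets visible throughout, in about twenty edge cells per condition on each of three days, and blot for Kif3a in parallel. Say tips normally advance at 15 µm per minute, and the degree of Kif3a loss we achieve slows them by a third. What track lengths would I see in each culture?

Your sister cultures differ in tetracycline exposure as well as Kif3a, so any effect of the drug will not cancel. At 5 µg/ml, roughly 10 µM, it can partly inhibit mitochondrial translation, but it is not a recognised tubulin poison at that dose and barely absorbs the light used to excite YFP. To mimic a one-third slowing, it would have to disturb the cells substantially, which is unlikely in glucose-fed MDCK over two days. Treating parental or control-hairpin cells would confirm the attribution, but I would not adjust the prediction for it.

A projected streak also includes the comet's own length, perhaps 0.5 to 1 µm. A fixed addition of that size would make a 33% slowing look like roughly 24 to 28%. However, EB1 tails shorten as growth slows, so much of the addition scales with speed, leaving mainly a few tenths of a micrometre of optical blur. Measuring from the first tip position to the last removes it.

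Keeping only comets visible throughout selects for sustained growth, but it also gives every track the same duration, so early catastrophes cannot masquerade as slow growth. Ten seconds is short enough that plenty should qualify in both cultures. Your result will describe speed during growth, rather than time spent growing.

You should see tracks of about 2.5 µm without tetracycline and about 1.7 µm with it, corresponding to 15 and 10 µm per minute. The 0.8 µm difference is readily resolved, though individual tracks will overlap between cultures. In the script, use eleven frames to span ten seconds, because ten frames span nine and would give 2.25 and 1.5 µm. The one-third reduction applies to the depletion shown on your blot, and complete loss of Kif3a could have a larger effect.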